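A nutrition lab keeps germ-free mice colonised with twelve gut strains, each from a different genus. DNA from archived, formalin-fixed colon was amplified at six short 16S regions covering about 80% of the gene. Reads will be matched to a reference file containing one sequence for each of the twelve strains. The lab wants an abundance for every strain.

Question 1. When does such a panel leave sequences unresolved?

It does so when references have near-identical neighbours differing only outside the sequenced bases. In unclustered Greengenes, only about 40% of entries are unique with six regions, and about a fifth with V4.

Question 2. Does that apply to these mice?

No. The only candidates are twelve strains from separate genera, which even one region can often distinguish.

Question 3. How should the lab proceed?

It should assign reads to regions by primer, fit one abundance vector by maximum likelihood, and report each strain as usual.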